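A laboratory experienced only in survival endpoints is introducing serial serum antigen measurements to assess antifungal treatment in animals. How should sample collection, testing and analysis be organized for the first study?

I'd run the first study as a pilot within your established survival model, with vehicle, a proven antifungal and a few uninfected controls. About six animals per infected group is a reasonable start for learning the time course and variability. Assuming this is galactomannan in aspergillosis, first test blank and spiked serum from your species, along with the drug and vehicle, for background and recovery.

Bleed before infection, just before treatment, every two days or so, and at euthanasia, always at the same time relative to dosing. The standard Platelia method needs 300 microliters of serum, or roughly 0.7 mL of blood. That suits rabbits, but rats need fewer bleeds and mice usually need separate terminal cohorts or a validated smaller volume. Keep total collection within about 10 percent of blood volume over two weeks, subject to your approved protocol. Separate serum promptly and freeze coded aliquots at minus 80 degrees Celsius, keeping them away from dust and fungal cultures.

If you use rabbits, read their baseline results before randomizing or infecting them, because some healthy rabbits are persistently positive and would look like treatment failures. Test during acclimatization and again within a day before inoculation, and replace those confirmed above a preset cutoff such as 0.5. Your colony may be unaffected, so screen before buying many reserves. Later samples can be batched.

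Randomize treatment and blind the assay operator. Use one kit lot, keep each animal's series on one plate, and balance groups across plates. Include your own low and high serum pools on every run, with duplicates where volume allows. Dilute saturated samples in negative serum, because a ceiling can hide a real treatment effect.

Choose one primary endpoint beforehand, such as log antigen on a day when most controls are still alive, adjusted for the pretreatment value. Plot every animal's course, and use a mixed model for the trajectories, since repeated bleeds aren't independent. The main trap is that the sickest animals drop out, making their group appear to improve. Take a sample at every humane endpoint, and add a rank analysis that scores early deaths as worst.

Keep survival and terminal tissue burden alongside antigen, particularly with echinocandins, which can work without lowering galactomannan. Then use the pilot's variability to size the main study.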